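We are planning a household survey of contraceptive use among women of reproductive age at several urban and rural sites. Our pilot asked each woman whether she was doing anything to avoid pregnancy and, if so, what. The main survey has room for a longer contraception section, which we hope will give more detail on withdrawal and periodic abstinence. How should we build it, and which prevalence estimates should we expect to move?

Expect your modern estimate to move substantially. Expanding only the traditional questions assumes that women volunteer clinic methods, yet naming implants and injectables can double their reported use in some settings.

Keep your opening question and specify the past month. Then describe and ask about every unmentioned method for that same month. Ask everyone, including women who denied use or already named something. Store spontaneous and prompted answers separately.

Define traditional methods beforehand as withdrawal and periodic abstinence. Before and after prompting, calculate the weighted shares using modern methods only (M), traditional methods only (T) and both (C).

The modern gain is ΔM + ΔC. If each woman is coded by her most effective method, the traditional gain is just ΔT, and you should expect the modern gain to exceed it. If every method counts, the traditional gain is ΔT + ΔC, and either may lead. Report both versions in percentage points.

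Evidence is mixed across settings, so pilot this at your sites. Prompts may also invite overreporting, so check large jumps by comparing interviewers and asking for insertion or injection dates.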